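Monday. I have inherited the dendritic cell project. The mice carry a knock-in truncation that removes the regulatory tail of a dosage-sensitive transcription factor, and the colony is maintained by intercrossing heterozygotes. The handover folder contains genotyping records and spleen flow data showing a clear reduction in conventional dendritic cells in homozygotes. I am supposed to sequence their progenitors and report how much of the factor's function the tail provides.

Nothing in that folder tells me how much truncated protein these mice make. If the tail restrains its own gene, they could have double or triple the normal amount, propping up the remaining dendritic cells. A clear loss doesn't rule that out. The precedent is only one factor, so I need to measure ours.

Breeding is slow, so I'll request the null today, cross Δ/+ to +/−, keep the intercross running and arrange complete-loss controls.

Before sequencing, I'll stain matched progenitors with an antibody that binds outside the deletion. Geometric means will give me R = (mutant − null)/(wild type − null). Whichever of Δ/Δ and Δ/− lands closer to one becomes my main comparison with +/+. If homozygotes are around twofold or higher, that will probably be Δ/−.

I'll phenotype both, keeping +/− as the control in case one copy undershoots. If Δ/− has less protein and fewer dendritic cells while +/− looks nearly normal, I'll have support for compensation. If Δ/− still runs high, even its defect may be an underestimate.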